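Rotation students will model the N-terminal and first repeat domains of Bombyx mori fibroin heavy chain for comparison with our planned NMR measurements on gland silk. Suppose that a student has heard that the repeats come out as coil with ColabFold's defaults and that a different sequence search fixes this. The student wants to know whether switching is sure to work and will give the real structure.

For this fragment and the filters below, switching to Jackhmmer is known to fix the coverage. It finds hundreds of times more sequences than MMseqs2, and the repeats become a consistent β-solenoid with pLDDT around 50. Whether that is the real structure remains open. Our settings are workable, without having been shown to beat alternatives.

1. Submit both domains intact and unmasked, in a fragment of fewer than 1,000 residues, so that the repeats take part in the search.
2. Search UniRef90, small BFD and MGnify with Jackhmmer and combine the results. The default search leaves the repeats almost unaligned even though similar sequences exist, so its coil says nothing about disorder.
3. Apply minimums of 50% query coverage and 20% identity, since these are the filters under which the effect is known.
4. Tally non-gap sequences at every position, because repeats left uncovered cannot be interpreted. Should the N-terminal domain lose its homologues, try a lower coverage threshold first.
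5. Generate five models with eight ensemble passes, then relax them with Amber. Check the setting carefully, because ensemble passes resample the alignment and recycles are something different.
6. Compare topology among models, independent runs and other repeat domains to establish reproducibility. This cannot establish accuracy, and the hits may resemble the query only in composition.
7. Record the search, depth and pLDDT by domain, and state that the fold depends on the alignment, so readers can judge it.
8. When changing protein, filters or software version, compare per-residue depth and pLDDT from both searches on one fragment under identical prediction settings, because the benefit is then only a good bet.
9. Test against chemical shifts, NOE contacts, diffraction and electron microscopy dimensions for the pre-spinning state. The solenoid broadly fits existing diffraction and NMR data, but its atomic details are unreliable.

Use Jackhmmer for this project, and take the solenoid into the NMR work as the hypothesis to be tested.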